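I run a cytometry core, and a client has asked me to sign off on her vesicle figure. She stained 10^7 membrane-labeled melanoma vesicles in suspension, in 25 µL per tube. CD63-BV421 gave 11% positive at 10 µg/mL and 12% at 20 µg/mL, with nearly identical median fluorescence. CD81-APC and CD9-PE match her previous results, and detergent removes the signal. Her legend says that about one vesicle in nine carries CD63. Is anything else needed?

The percentage of vesicles that stain for CD63 can depend strongly on incubation volume, even when raising the antibody concentration changes nothing. At her input, 25 µL can yield roughly fourfold fewer positives than 100 µL, whereas CD81 and CD9 may read the same in both. Her controls support the events being vesicles, but they cannot reveal the ones she missed.

Ask her first for three CD63 tubes from one preparation, all at 10 µg/mL: 10^7 vesicles in 25 µL, 10^7 in 100 µL, and 2.5 × 10^6 in 25 µL. Give them 45 minutes of mixing at room temperature away from light, and wash them identically. A higher percentage in either of the last two means that the figure undercounts.

She should then cover 2.5–20 µg/mL and that input range at both volumes, for each of her antibodies, with dose-matched isotypes setting the gates. Sign off when further antibody, volume and reductions in input no longer lift the percentage, whatever the median fluorescence does. Have the legend state the staining conditions, because complete labeling at 100 µL has not been established.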